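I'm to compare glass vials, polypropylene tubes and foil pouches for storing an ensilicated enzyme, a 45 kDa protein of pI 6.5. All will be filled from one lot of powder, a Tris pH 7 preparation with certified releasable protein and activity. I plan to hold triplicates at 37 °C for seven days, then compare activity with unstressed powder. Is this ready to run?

I have a comparison resting on one default recipe. That can skew a ranking when the entrants need different conditions, because the worst matched looks inherently poor. And near-neutral proteins can give almost no powder in Tris, probably from weak attraction to silica, so for a fresh preparation I'd try 50 mM glycine at pH 7.4.

But the bias needs candidates that are captured differently. Mine are containers, which come into use only after capture, and all receive the same powder. Its certified content also establishes that this enzyme was captured.

The plan can run as written. I'll weigh out the triplicates, incubate them, release each for an hour with the usual hydrofluoric acid precautions, and compare activities.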